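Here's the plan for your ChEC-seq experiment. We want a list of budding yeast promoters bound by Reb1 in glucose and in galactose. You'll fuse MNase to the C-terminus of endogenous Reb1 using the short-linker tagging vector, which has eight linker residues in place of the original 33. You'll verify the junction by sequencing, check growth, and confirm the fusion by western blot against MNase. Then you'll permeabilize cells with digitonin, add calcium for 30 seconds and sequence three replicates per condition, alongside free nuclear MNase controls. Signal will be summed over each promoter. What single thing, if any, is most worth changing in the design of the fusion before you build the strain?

The linker is the unusual feature, so I need to decide whether shortening it could make a bound promoter look unbound. Eight residues span at most about 3 nm, compared with roughly 12 nm for 33, although a flexible chain is usually much more compact than that. A short tether could restrict which bases MNase reaches and shift the cuts around each site. But Reb1 typically binds in nucleosome-depleted regions, with exposed DNA close by, and its own C-terminal residues should add some reach. I am also summing over whole promoters, so a shift of a few bases or a preference for one flank should barely affect the list. I recall short-linker Reb1 fusions cutting well, though the argument doesn't depend on that.

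Could the closer nuclease interfere with Reb1 itself? Reb1 is essential and the fusion will be the only copy, so a serious loss of DNA binding should show up in the growth check. A subtle defect is possible with any tag, and I have no specific reason to expect one here. If the shorter vector drops an epitope carried in the original linker, that costs me nothing, because the western detects MNase. Sequencing covers the reading frame, and the blot would reveal substantial clipping.

The other way I could be misled is by calling open promoters bound, particularly those that open in galactose. The free nuclear MNase controls address that accessibility bias, and the 30-second digestion limits background cutting. A longer linker would not improve this discrimination. The same fusion is used in both sugars, so its geometry is also unlikely to create a difference between conditions.

I see little risk that this design will distort a promoter-level list, and nothing in the fusion is worth changing. I'll build the strain with the eight-residue linker and proceed as planned.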